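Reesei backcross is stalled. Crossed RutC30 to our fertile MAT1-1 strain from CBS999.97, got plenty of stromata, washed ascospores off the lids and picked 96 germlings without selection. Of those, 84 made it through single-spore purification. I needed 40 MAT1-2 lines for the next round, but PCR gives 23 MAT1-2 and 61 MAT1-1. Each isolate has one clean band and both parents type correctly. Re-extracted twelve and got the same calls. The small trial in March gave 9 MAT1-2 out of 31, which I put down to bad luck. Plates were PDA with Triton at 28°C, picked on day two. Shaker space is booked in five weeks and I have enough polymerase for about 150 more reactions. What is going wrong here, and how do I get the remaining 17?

Probably nothing is wrong with your technique. RutC30 is heavily mutagenized and rearranged, and its viable progeny need not segregate 1:1, even when picked at random. Spores with unbalanced chromosomes may die, making linked alleles scarce, though that cause is unproven. Your two trials together give 32 MAT1-2 out of 115, so plan on about 28% and pick more.

You need about 61 more purified lines on average to get 17, or 110 to allow for bad luck and a true rate nearer 22%. At your purification rate, that means picking 125.

Start replating now. Fit fresh lids over ripe stromata, collect for a day, and check the wash microscopically for conidia. If it stays dirty, dissect perithecia from rinsed stromata. Spread about 30 ascospores per plate on water agar, where conidia barely develop, and incubate at 30°C. Pick every germling on days two to four, including small ones. Purification and typing should take two to three weeks. Type in batches and stop at your target.

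Carryover of MAT1-1 conidia is less likely, but would also give one clean band. To check, type 20 MAT1-1 isolates for a marker unlinked to MAT, such as the RutC30 cre1 truncation after confirming its linkage.

- If about half carry the RutC30 allele, they are real progeny.
- If only about a quarter or fewer do, check a second marker and colony appearance before blaming carryover, since that allele could be skewed too.

That leaves at least 20 reactions. Use them on controls and any MAT1-2 lines that look like RutC30, since its conidia could have come across too.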